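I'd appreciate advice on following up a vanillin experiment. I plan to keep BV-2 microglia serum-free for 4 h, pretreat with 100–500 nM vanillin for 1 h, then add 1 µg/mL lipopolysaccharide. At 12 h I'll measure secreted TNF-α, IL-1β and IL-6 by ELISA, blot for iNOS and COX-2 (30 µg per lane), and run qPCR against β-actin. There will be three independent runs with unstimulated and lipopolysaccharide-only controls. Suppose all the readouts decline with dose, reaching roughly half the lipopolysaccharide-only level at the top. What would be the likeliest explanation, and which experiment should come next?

I start with what this assay assumes: comparable numbers of healthy cells, and a compound that leaves detection alone. Could vanillin be damaging the cells? It would need to remove or disable about half of them to explain the ELISAs, yet its toxicity generally appears near millimolar concentrations, roughly a thousandfold or more above these doses. Serum withdrawal is unlikely to close that gap. Simple cell loss also wouldn't halve iNOS and COX-2 at equal protein loading, or transcripts relative to β-actin.

I also wonder whether vanillin's aldehyde group could react with the stimulus or assay reagents. But it is a mild aldehyde that forms reversible adducts, and at 500 nM it is vastly outnumbered by amino acids in the medium. I can't see that producing matching declines across three different detection methods.

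So my likeliest reading is a real dampening of the inflammatory response at or upstream of transcription, most plausibly through reduced NF-κB and MAPK signalling downstream of TLR4. Next I would keep the same pretreatment and sample at about 15, 30 and 60 minutes after lipopolysaccharide, blotting for IκBα loss and for phosphorylated versus total p65, p38, JNK and ERK, and checking p65 nuclear entry. I would include vehicle and vanillin-only wells, with a routine 12 h viability measurement alongside. Weaker activation of both branches would point to a shared upstream step, although it wouldn't identify the binding target, while unchanged early signalling would send me towards transcription or mRNA stability.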